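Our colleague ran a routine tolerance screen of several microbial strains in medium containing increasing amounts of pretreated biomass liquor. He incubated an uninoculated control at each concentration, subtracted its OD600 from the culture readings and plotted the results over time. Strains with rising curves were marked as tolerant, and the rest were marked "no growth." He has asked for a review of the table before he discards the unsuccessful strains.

The strong rises can stand as evidence of growth, but the "no growth" entries are not yet supported, and those strains should be kept.

His subtraction assumes that the liquid in a culture stays the same color as the control. Cells can break that assumption. Clostridium thermocellum, whether wild type or adapted, can make poplar hydrolysate so much paler that OD600 turns negative against a co-incubated blank. When a culture loses about as much color as it gains in turbidity, it looks just like one that never grew.

He should repeat the doubtful cultures in replicate, as follows.

1. Measure uninoculated medium against water. Its absorbance is the ceiling on how much signal fading could remove.
2. Include liquor-free cultures to verify the inocula, and sample everything immediately after inoculation and at later times.
3. Measure each well-mixed sample against water, centrifuge it, and measure the clear supernatant without delay. Keep dilution and path length the same.
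4. Take cell OD as the whole-culture value minus that sample's supernatant value. This is the essential change, and it is needed for every culture at every time because fading may differ among strains.
5. Put the controls through the same procedure to detect precipitates. The gap between control and culture supernatants estimates the original bias.
6. Mark growth wherever cell OD increases by more than replicate noise.
7. Verify flat or marginal cases by cell counts or washed-pellet protein. Sugar and product measurements help, provided he uses changes from time zero, since the liquor already contains sugars and acetate.

If the medium contains cellulose or other solids, these will pellet with the cells, so he should use pellet protein or nitrogen instead.

The evidence for fading is qualitative and narrow, and the correction needs checking against biomass in his own medium. For now, the entries should say "no net OD600 increase; growth unresolved." Even confirmed negatives should state the incubation time, because inhibited cultures can lag for more than a week.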